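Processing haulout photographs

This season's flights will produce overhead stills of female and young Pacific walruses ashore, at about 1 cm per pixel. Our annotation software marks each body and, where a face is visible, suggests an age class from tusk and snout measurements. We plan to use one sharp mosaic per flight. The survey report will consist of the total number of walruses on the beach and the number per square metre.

1. Mark every body exactly once, whether or not its face shows, because missed and duplicated animals directly change the total.
2. Leave the suggested ages alone. Searching video for squarer tusk views matters when reporting age composition, since fine classes from single stills often change and some lean young. Here each walrus counts as one at any age.
3. Outline the occupied ground and divide the count by its area to obtain density. Neither quantity uses tusk length, so report both results from the single mosaic as planned.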